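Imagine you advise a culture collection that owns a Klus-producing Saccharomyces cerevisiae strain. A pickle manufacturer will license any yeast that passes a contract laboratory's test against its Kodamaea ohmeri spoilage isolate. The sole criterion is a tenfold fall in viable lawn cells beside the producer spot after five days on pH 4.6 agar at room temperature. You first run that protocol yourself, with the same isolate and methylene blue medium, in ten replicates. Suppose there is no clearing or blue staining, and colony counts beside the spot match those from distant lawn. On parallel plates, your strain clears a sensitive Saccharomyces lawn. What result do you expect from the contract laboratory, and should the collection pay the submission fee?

Your strain first has to make active toxin and release it into the agar. The cleared Saccharomyces lawn on parallel plates indicates that it does, so a lost killer virus, an unsuitable pH or an overly warm room is a poor explanation for the negative result. It also shows that the activity can travel far enough to reach neighbouring cells.

On the Kodamaea plates, the toxin might fail to bind, bind harmlessly to the wall, or be broken down before acting. You cannot tell which from these observations, but the licence does not depend on it. Each leaves the lawn alive, and each should happen again with the same isolate. Klus activity against other yeasts would not override a direct test on this one.

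Killing could also occur without being visible, since methylene blue is an imperfect indicator and a dense lawn can conceal a narrow zone. But you counted viable cells, which is what the contract laboratory will do. Producer cells picked up with the sample could inflate that count, although they would have to replace the missing Kodamaea almost exactly across ten replicates, while the plates also showed no clearing or staining. That is too much coincidence to take seriously.

Finally, the counts become a ratio, and passing requires about ninety percent fewer viable cells beside the spot. Yours show no fall at all. Another laboratory will differ slightly in inoculum, agar depth and room temperature, which could tip a borderline result, but is unlikely to create a tenfold effect from nothing. Nutrient competition and other inhibitory products have already had their five days to contribute on your plates. Better performance in brine or at another pH would not count under this criterion.

I expect the contract laboratory to find no meaningful reduction and fail the strain, so I would advise the collection not to pay the fee. I am very confident of that forecast, because you have effectively rehearsed the deciding test with a working positive control, and I would not run further experiments for this submission.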